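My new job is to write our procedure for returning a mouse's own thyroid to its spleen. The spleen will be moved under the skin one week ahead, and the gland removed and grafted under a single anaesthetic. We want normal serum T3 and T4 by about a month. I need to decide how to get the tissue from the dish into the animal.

I have to break up an organ while keeping its working parts whole. My instinct is to cut small so that oxygen reaches every cell. But each extra cut creates two wounded faces, and eventually there is hardly any unwounded tissue between them. The briefer the wait for circulation, the less I gain by paying that price.

In the spleen the wait is only about two days, so torn follicles and capillaries are probably the bigger problem. Pieces of 0.2 mm can be gone in four weeks, while those of 0.5–0.7 mm survive. A fine mince could leave a mouse hypothyroid with its only gland used up.

I'll specify the biggest safe pieces, trimmed to 0.7 mm, with 1.5 mg in 75–100 µL of 0.75% hyaluronic acid. They go through a 20G needle, and I'll note that nobody should shrink them to fit its 0.6 mm bore, because they give. Bleeding would send me down to 0.5 mm and 23G. As other labs don't all agree, I'll pilot coarse against fine at equal mass and check four-week sections before adopting the procedure.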